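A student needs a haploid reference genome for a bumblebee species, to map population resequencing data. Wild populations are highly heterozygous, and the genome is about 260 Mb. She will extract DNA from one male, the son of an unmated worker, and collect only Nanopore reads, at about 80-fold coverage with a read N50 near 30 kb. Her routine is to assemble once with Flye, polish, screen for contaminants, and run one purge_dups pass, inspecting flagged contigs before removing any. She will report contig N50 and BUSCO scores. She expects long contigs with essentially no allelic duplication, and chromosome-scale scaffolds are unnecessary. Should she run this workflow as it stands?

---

The main threat to an assembly from a highly heterozygous species is that two alleles assemble as separate contigs. Bumblebee males normally develop from unfertilized eggs and carry one chromosome set, so population diversity does not enter this sample. Diploid males do occur, but they arise from fertilized eggs homozygous at the sex locus, which an unmated worker cannot produce. Some male tissues replicate their DNA to higher ploidy, but those copies add no new alleles.

The purging step deserves thought because purge_dups was designed for diploid assemblies, where it uses sequence similarity and reduced depth to recognize redundant haplotypes. Here there should be one main coverage peak and no true haplotigs, so automatic cutoffs could be misplaced and real repeats or paralogs flagged. Her inspection before removal covers this risk. Few or no justified removals would be the expected outcome.

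Material and read quality are the remaining concerns. One bumblebee is large enough that it should supply sufficient DNA for about 21 Gb of reads without amplification. Eightyfold coverage with a 30 kb read N50 should span most interspersed repeats, although long satellite arrays will still break contigs. Nanopore consensus can retain some homopolymer errors, but with current chemistry and polishing these should matter little for mapping resequencing reads. Gut microbes and parasites are addressed by the contaminant screen, and the intended use does not require chromosome scaffolds.

Yes, she should run the workflow as it stands. Contigs of megabase scale, high BUSCO completeness and essentially no allelic duplication are very likely.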